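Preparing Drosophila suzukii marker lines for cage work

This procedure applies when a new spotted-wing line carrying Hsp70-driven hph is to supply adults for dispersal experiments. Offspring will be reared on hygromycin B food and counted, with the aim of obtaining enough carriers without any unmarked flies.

1. Plan on heat shock, because Hsp70-CP6-hph at VK00033 requires it in melanogaster homozygotes, even though other markers there do not.
2. Starting 24 hours after setup, immerse vials three-quarters at 37°C for 30 minutes every two days for a week. Partial immersion helps parents survive.
3. Because suzukii may respond differently, test non-carriers and carriers of the intended copy number at several doses, heated and unheated, against identically treated solvent controls.
4. Choose the lowest dose killing all non-carriers while sparing carriers, omitting heat only if that succeeds unheated. If none qualifies, change doses or marker.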